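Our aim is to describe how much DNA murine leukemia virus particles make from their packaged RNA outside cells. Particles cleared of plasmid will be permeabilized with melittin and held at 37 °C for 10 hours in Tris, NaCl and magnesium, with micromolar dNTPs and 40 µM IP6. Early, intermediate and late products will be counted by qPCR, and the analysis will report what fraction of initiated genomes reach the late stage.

Taken at face value, that fraction would blame the particles for stalling caused by an incomplete mix. Efficient synthesis here also takes millimolar ribonucleotides. We will therefore include neutralized ATP or CTP at a final 6.7 mM and calculate completion from those reactions. Neither GTP, UTP nor surplus IP6 is an adequate replacement, although each keeps cores intact, so conditions will be judged by the DNA they yield. Because the requirement is known from a single buffer system, we will run unsupplemented tubes alongside to confirm it.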